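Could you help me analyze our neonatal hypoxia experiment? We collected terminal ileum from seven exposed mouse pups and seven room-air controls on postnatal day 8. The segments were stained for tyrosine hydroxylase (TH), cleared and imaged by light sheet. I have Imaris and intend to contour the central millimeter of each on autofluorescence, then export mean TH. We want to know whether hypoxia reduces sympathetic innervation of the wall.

Let the condition of the wall decide where you measure. Pup intestine can lose its outer muscle, myenteric plexus included, and still look whole under inspection and nearly whole in optical sections. Your central millimeter could lack a richly innervated layer, which lowers total signal, fiber length and probably the mean. Contouring without TH can also capture very bright mesenteric bundles that push the mean up.

Have a colleague recode the files, then work in this order.

1. Use Surfaces to model each entire segment in autofluorescence and TH.
2. Spin the model and hunt for steps or windows in the muscle with submucosa beneath. Give the layers different colors, and spend most of your care here.
3. Make sure TH shows a myenteric and a submucosal plexus, opening slices wherever you hesitate. Absent muscle means damage, but weak staining in complete layers could reflect hypoxia and belongs in the data.
4. Crop to undamaged wall. If there is none, drop the segment.
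5. Delete bundles that you can follow in from outside, including those lying flat on the wall. Avoid an intensity cutoff, which could take plexus too.
6. Leave out mucosa and lumen, where dopaminergic cells and contents contribute nonsympathetic signal.
7. Apply this mask to the original TH channel and calculate intensity sum divided by mask volume.

Look over the finished masks in 3D, check whether one group lost more tissue, and repeat with slightly altered cuts. These exclusions rest on anatomy and limited examples, so run untrimmed measurements to learn how much they matter. Keep ileal position consistent and compare pups processed together, as either factor can rival a treatment effect.

TH intensity can drop substantially within a day, possibly just through enzyme downregulation. Measure fiber length in the same regions before concluding that hypoxic pups have sparser nerves.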